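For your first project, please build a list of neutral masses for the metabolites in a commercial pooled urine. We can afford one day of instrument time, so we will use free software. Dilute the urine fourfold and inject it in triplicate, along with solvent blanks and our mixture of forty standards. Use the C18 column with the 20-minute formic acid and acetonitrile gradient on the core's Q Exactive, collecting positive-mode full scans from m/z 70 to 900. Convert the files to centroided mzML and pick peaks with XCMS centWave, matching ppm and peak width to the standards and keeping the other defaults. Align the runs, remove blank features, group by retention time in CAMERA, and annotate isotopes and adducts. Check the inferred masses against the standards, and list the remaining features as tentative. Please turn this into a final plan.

The injections fit comfortably into a day, even with equilibration and repeated blanks. Positive mode on C18 will miss some acids and crowd polar compounds near the void, but that limits coverage without making the masses wrong. The default centWave intensity thresholds are permissive for an Orbitrap, so I expect some noise features. Still, alignment across triplicates and blank removal should discard many, and those thresholds help retain the weak isotope and adduct peaks I need.

The harder step is getting from an ion to a neutral mass. CAMERA infers one when at least two ions in a group fit its adduct rules. A metabolite seen only as a protonated ion, even with its isotope peak, gets no mass, so many real compounds will probably land among the tentative features. That is acceptable provided I do not read the list as a census.

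I am more concerned that sharing a retention time need not mean sharing a molecule. Urine is crowded enough that unrelated ions will fall into one group, and some may differ by exactly an adduct spacing or a loss of water or ammonia. CAMERA could then report a convincing but false mass. My forty standards in clean solvent will rarely overlap, so they could pass while the urine annotations go wrong. Correlating intensities across samples would not help much, since three injections of one pool hardly vary. Comparing chromatographic peak shapes within each run should separate many such pairs, though not perfectly coeluting ones.

I will keep the workflow and add CAMERA's groupCorr, using within-sample peak shapes, between retention-time grouping and adduct annotation. I will also inject the diluted urine spiked with the forty standards in triplicate, which costs about ninety minutes, and count how many correct masses are recovered there. That recovery will accompany the final list, with all unassigned features marked tentative.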